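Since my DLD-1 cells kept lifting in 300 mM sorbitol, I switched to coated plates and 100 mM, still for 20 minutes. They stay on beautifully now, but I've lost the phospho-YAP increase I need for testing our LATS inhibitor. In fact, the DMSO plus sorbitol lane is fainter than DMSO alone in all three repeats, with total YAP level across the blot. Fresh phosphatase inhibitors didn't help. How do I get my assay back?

My best bet is that dropping to 100 mM reversed the response. Keep the coated plates and return to 300 mM, since the coating alone may have solved the lifting.

The reproducible decrease is probably real. Sorbitol at 200 mM or more generally activates LATS, whereas around 100 mM can lower YAP phosphorylation because the osmosensing WNK-OXSR1 pathway restrains the Hippo kinases. This reversal may not hold in every line and its threshold is uncertain, so check it in your DLD-1 cells. Coating could also contribute, because integrin signaling suppresses LATS and may shift the dose or time needed.

I would sort this out in one pilot:

- Test 0, 100, 200, 300 and 400 mM sorbitol on coated plates for 20 and 60 minutes, keeping DMSO and serum constant and confluence around 60 to 70% to limit basal phosphorylation.
- Include uncoated wells at 0, 100 and 300 mM for 20 minutes, collecting any floating cells. A fall at 100 and a rise at 300 on both surfaces implicates dose, while a rise only on uncoated plastic implicates coating.
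- Blot for phospho-Ser127, total YAP and phospho-LATS1 Thr1079. Add YAP phospho-Ser397, a second LATS site, and phospho-p38 to confirm the stress.

Make up the sorbitol in warm conditioned medium, because fresh serum can itself dephosphorylate YAP within minutes. To avoid losing cells, skip the PBS wash and lyse directly in SDS sample buffer. If coating is responsible, use less or try poly-D-lysine.

Take the lowest dose giving a clear increase, pretreat with inhibitor for an hour, and keep it present during stress. Compare DMSO and inhibitor with and without sorbitol. Judge inhibition by phospho-YAP, since upstream kinases phosphorylate Thr1079 and that signal need not fall.

If no dose gives both attachment and induction, switch to serum withdrawal for one to two hours or 25 mM 2-deoxyglucose in glucose-free medium. Serum withdrawal is the cleaner choice, because energy stress also makes AMPK phosphorylate YAP directly.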